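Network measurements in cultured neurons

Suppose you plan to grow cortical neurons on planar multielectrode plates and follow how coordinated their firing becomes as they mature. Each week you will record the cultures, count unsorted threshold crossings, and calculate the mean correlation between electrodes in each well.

1. Keep continuous traces for whitening across electrodes. In macaque V1 Utah recordings, unwhitened crossings often coincide within ±0.5 ms and correlations run higher. Whitening largely removes those coincidences, making it the first thing to try on plates, where the effect is unconfirmed.
2. Multiply each well's high-passed traces by EΛ^(−1/2)Eᵀ, where EΛEᵀ is their background covariance, regularizing tiny eigenvalues. This decorrelates the background.
3. Compare unwhitened coincidences against times jittered by a few milliseconds, since chance levels would make this problem unlikely.
4. Threshold the whitened traces at 6σ and correlate those counts.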